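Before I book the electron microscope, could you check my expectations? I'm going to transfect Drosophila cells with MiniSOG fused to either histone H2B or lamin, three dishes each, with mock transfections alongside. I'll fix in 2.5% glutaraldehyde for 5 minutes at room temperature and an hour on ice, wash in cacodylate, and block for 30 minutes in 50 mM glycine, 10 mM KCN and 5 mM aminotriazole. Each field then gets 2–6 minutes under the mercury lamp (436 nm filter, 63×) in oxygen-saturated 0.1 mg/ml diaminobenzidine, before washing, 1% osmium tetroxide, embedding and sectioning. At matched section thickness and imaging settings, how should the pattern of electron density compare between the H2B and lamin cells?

I start from what MiniSOG staining needs. It was developed largely in cultured mammalian cells, and relies on available flavin, a thin specimen that admits light, oxygen and diaminobenzidine, and little competing oxidation. Cultured Drosophila cells supply the flavin and have no cuticle or eye pigment to interfere, so I see no missing requirement.

Could deposits form without the tag? Haem enzymes and glutaraldehyde-derived fluorescence can both contribute, but cyanide suppresses cytochrome oxidase, aminotriazole inhibits catalase and glycine quenches free aldehydes. To confuse the comparison, the remaining background would have to rival a concentrated nuclear label within a few minutes. I would expect at most some mitochondrial staining, which is in the wrong place and would also appear in illuminated mocks. The diaminobenzidine concentration is on the low side, but that should affect intensity more than position, and browning can be checked before embedding.

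I also wonder whether the patterns could overlap, since some chromatin lies against the envelope and excess lamin can form folds or internal aggregates. That may complicate the brightest cells, but it would hardly make a lamina resemble chromatin throughout the nucleus.

So I expect H2B cells to show darkened chromatin across the nuclear interior, strongest in condensed regions and on any mitotic chromosomes. Lamin cells should show a dark rim along the inner face of the nuclear envelope, with a comparatively pale interior. Mocks and untransfected neighbours should show only ordinary osmium contrast. I would book the microscope.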